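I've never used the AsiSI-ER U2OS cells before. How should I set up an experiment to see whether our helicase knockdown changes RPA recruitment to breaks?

I'd start with RPA immunofluorescence after pre-extraction, scoring only S/G2 cells, since a knockdown that shifts the cell cycle can mimic a resection defect. Adding 4-hydroxytamoxifen (4-OHT) sends AsiSI into the nucleus, where it cuts roughly 100 to 200 sites.

- Transfect two independent helicase siRNAs at 10 to 20 nM, alongside non-targeting siRNA and siCtIP as your resection-defective control. Confirm depletion by western blot.
- After 48 to 72 hours, with cells about 70% confluent, add 300 nM 4-OHT for 4 hours. Include a vehicle control for every siRNA, because helicase loss alone can raise RPA through replication stress.
- Add 10 µM EdU for the last 20 minutes so you can assign cell cycle stage from EdU and DAPI.
- Pre-extract in CSK buffer with 0.2 to 0.5% Triton X-100 for 3 to 5 minutes on ice, then fix in 4% formaldehyde for 15 minutes. Pipette gently, as extracted cells lift easily.
- Do the click reaction, then stain for RPA2 and γH2AX.
- Measure RPA foci and nuclear intensity in at least 200 S/G2 cells per condition at fixed exposures. Run three independent experiments and compare their means.

Before the knockdown, try 0, 2, 4 and 8 hours of induction to choose your window. You want low γH2AX without 4-OHT and clear foci in most cells with it. Keep early passages under the recommended selection, usually 1 µg/ml puromycin. If uninduced cells look damaged, try phenol red-free medium with charcoal-stripped serum to reduce leakiness.

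If foci are too faint, or you need recruitment at defined breaks, use RPA2 ChIP-qPCR beside two or three published, efficiently cut sites and an uncut locus. Most predicted sites cut poorly, partly because of methylation. If RPA changes, follow up with the restriction digest qPCR resection assay to distinguish altered ssDNA production from altered RPA loading. For both, measure cutting by qPCR across each site, since fewer breaks also means less RPA.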